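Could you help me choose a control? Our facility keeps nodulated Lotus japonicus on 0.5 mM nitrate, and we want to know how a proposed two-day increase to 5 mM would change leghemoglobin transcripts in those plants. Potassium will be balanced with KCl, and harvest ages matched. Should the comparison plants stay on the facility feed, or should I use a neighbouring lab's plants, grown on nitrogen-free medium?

Keeping potassium equal takes care of the usual objection, that the accompanying cation might cause the change.

More interesting is that one candidate control already receives some of the treatment. Such a background can use up part of a response, which misleads whenever the remainder is taken for the full effect. It may well be acting in your plants: 0.5 mM nitrate leaves nodulation intact, but two days of it cuts leghemoglobin transcripts by around a third to three-fifths. Someone measuring total repression would need nitrate-free controls.

You, however, are asking what happens when facility plants move from 0.5 to 5 mM. Any existing repression belongs to the starting point you care about, so it cannot bias your answer. Keep the controls on facility feed, measure each gene separately, and report the result as 5 mM versus 0.5 mM nitrate.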